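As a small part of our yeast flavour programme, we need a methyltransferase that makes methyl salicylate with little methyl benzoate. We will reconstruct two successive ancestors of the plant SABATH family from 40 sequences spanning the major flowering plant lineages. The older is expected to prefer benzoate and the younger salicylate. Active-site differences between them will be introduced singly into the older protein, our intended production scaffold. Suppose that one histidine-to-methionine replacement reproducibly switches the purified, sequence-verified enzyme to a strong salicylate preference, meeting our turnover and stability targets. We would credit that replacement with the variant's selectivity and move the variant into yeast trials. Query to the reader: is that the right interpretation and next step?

It helps to be clear about which two proteins support the claim. The older and younger ancestors may differ at many positions, so comparing them cannot isolate a cause. Your decisive comparison is between the older protein and that same protein with one histidine changed to methionine. Their sequences are otherwise identical, and the result repeats with purified enzyme, which makes a stray mutation or one bad preparation an unlikely explanation.

Now consider an error they could both carry. A reconstruction from 40 sequences will probably contain some wrongly inferred residues, and both parent and variant inherit them. Those residues might even be necessary for the methionine to have its effect. This would matter if you claimed that the replacement caused the switch in ancient plants, or that it would work in any SABATH enzyme. You intend to manufacture with the very protein you tested, however, so its historical accuracy has no bearing on its usefulness.

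A preference can also appear to switch because an enzyme has been damaged, losing nearly all its benzoate activity while retaining a trace with salicylate. Your turnover target rules that out as a practical concern, and the stability target argues against a barely folded protein. The change is chemically reasonable as well, since replacing an active-site histidine with methionine alters the shape and polarity of a pocket that must distinguish two acids differing by one hydroxyl group.

Finally, yeast will supply its own concentrations of the two acids and of the methyl donor, so the product ratio may differ from the purified enzyme's preference. That does not undermine the attribution, and measuring production in cells is what the next stage is for.

Yes, credit the histidine-to-methionine replacement with the salicylate selectivity in this scaffold, and move the variant into yeast trials as planned. On the results you describe, you can be very confident in that interpretation, and nothing needs adding first.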